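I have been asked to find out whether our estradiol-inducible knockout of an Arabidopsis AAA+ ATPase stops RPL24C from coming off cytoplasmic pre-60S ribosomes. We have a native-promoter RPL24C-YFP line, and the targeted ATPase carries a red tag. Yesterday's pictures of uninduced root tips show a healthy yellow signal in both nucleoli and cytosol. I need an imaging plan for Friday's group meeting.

My first thought is to look for more cytosolic RPL24C, as in yeast. But that compartment is already bright, and the microscope adds free and bound protein together. In Arabidopsis the total falls when release is blocked, for unknown reasons, even as particles retain more. I could dismiss a real block.

I need a normally nucleolar factor that cannot leave the particle until RPL24C does, so I will cross in YFP-NOG1-1. I will check that its cytosol starts dark and that 10 µg/mL leptomycin B retains it in the nucleus.

Three days after induction, I will image induced and control meristems at identical settings, recognizing knockout cells by their lost red signal. My score is the gain in mean cytosolic intensity minus background. The imaging evidence is thin, so variation among my control roots must set the cutoff.

The release order is borrowed from yeast, and other defects might move this reporter. I will therefore run mass spectrometry on gradient-purified cytosolic 60S from day-six callus, normalize to total signal, and look for enrichment of RPL24C, NOG1-1 and BUD20.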